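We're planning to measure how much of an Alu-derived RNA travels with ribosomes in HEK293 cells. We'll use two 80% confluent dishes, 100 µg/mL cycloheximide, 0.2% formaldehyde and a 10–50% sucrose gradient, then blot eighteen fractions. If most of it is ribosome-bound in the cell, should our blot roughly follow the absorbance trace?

You're using a sturdy structure as the reference for a possibly delicate one, after putting both through the same extraction. Procedures that take cells apart break the flimsiest associations first, so the reference can look perfect after the target has gone. Microbiologists see something comparable when EDTA, intended to improve a probe's access, stops certain bacteria from labelling at all, possibly by peeling off their outer coats.

Your RNA is the potentially removable coat. With so little cross-linker, I'd suspect that much of it will sit near the top, and you'd call it free when it wasn't.

Retaining a labile RNA can take ten times your dose: about 2% formaldehyde, for 10 minutes at room temperature. Such cells resist detergent, so after quenching, sonicate them in lysis buffer on ice. The fixed polysomes come through. Your optimum may differ, so work upward through 0, 0.5, 1, 2% and one step beyond, tracking the target's share at 40S and heavier. Wider peaks are normal. Settle where the share stops climbing, or just below the dose that defeats lysis.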